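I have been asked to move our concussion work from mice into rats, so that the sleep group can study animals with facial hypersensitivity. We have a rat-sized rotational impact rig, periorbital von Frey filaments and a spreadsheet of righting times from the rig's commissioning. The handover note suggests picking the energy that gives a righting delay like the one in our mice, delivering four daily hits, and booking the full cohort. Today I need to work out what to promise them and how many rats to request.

Facial thresholds and righting times can come apart after repeated head impacts. In mice, hits over bregma can produce clear periorbital allodynia, while the same hits about 5 mm forward leave thresholds near sham, with much the same righting delay. If I tune this rig on righting alone, I could hand over rats that were reliably knocked out and have no measurable hypersensitivity.

That knowledge rests on little evidence, all from male mice. I cannot carry the 5 mm figure onto a larger skull, and I don't know whether sutures, vessels or head motion explain it. Bregma is my best starting guess, and I need to test it.

First, I will work out positioning on cadavers, relating the eyes and ears to bregma and inking the piston to see the true contact point. This deserves the most care, because every later number depends on it.

Second, I will request a pilot with sham, bregma and a defined forward site. Both impact groups will get the same energy and number of hits, and all groups will get the same anesthesia. I will log righting as a measure of unconsciousness.

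Third, a blinded colleague will score grimace around day five after the last hit and test thresholds on day six. We will take trigeminal ganglia for Egr1 around day seven. Those are mouse timings, so I will add an earlier threshold session. Brain Gfap, Aif1 and Cd68 cannot substitute, because glial expression can rise without detectable allodynia.

Fourth, I will fit threshold = sham mean + site effect and calculate a confidence interval for the difference between sites. One site reaching significance while the other misses would not establish that they differ.

Finally, I will calculate the cohort size from the effect and scatter at the chosen site. If righting is slow but thresholds are flat, I will revisit the ink marks before touching the energy. For now, I can promise the sleep group only a pilot.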